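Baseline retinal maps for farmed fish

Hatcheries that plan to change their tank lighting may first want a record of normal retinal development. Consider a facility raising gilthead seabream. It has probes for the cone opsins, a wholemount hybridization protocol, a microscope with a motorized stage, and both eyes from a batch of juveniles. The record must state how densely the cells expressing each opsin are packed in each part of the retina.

Take cell identity from hybridized tissue and cell numbers from unhybridized tissue. Counting the label directly can understate density and shift peaks, apparently because processing detaches photoreceptors. Neither heavier sampling nor shrinkage correction brings them back. The evidence is narrow and supplies no general correction factor, so the procedure includes its own check.

First, mark the orientation of both eyes. Hybridize one retina, and simply fix and mount the other.

Second, compare fluorescence and brightfield throughout the hybridized retina. Record which cone type carries each opsin and what fraction is positive in intact patches. Establish this for the stock and lighting in question.

Third, place the unhybridized retina photoreceptor side up and apply an optical fractionator at about 200 systematic random sites. Tally single cones and double-cone pairs separately. Aim for a coefficient of error below 0.1, and tighten the grid around peaks.

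Fourth, divide each count by frame area in mm². An opsin found in all single cones takes their density. One found in one member of every double cone takes the density of pairs, and counting both members would double the answer. For partial expression, pair density may be multiplied by the mean number of positive members per intact pair in the matching region of the other eye. This extension is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

Fifth, smooth with a Gaussian kernel matched to the grid spacing, and read off peak heights and positions.

Finally, check the maps. A square mosaic should have about two pairs per single cone. For an opsin expressed throughout its cone type, a regional ratio of labelled to morphological density below one suggests loss or failed labelling, although shrinkage can hide either. Examine dips in brightfield before interpreting them.

Where an opsin occupies only some of a set of identical-looking cones, shape cannot substitute for label. Map the label in several fish and report its densities as probable underestimates. Plot very rare cells individually.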